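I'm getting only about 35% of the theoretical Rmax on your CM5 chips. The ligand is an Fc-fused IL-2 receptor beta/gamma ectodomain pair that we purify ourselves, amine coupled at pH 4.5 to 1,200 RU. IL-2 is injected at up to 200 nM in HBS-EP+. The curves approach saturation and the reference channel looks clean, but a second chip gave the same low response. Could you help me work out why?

My first suspect is the ligand's composition. Unless your Fc forces heterodimerisation, co-expression gives roughly half beta/gamma at best. Beta/beta binds IL-2 weakly and gamma/gamma essentially not at all, yet both co-purify on Protein A and count towards your 1,200 RU. Amine coupling at pH 4.5 may also inactivate or obscure sites.

To distinguish these, capture about 500 RU through anti-Fc or Protein A and repeat the titration. Calculate Rmax for one IL-2 per complete, glycosylated dimer.

If the percentage recovers, keep using capture. If it stays low, check composition by deglycosylated intact mass and aggregation by SEC. For mispairing, use knobs-into-holes Fc or sequential purification through different tags on each chain.

Meanwhile, your existing curves may still give usable kinetics if they fit a 1:1 model well.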